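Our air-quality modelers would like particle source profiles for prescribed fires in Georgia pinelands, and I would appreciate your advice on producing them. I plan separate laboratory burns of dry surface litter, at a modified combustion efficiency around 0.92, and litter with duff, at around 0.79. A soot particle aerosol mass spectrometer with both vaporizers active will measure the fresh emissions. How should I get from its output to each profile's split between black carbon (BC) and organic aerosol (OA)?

Your instrument infers BC from the carbon cluster ions it detects as particles pass through its laser. For smoldering duff, close to nine tenths of that signal comes from C₅⁺ and bigger ions, and totaling everything yields more BC per unit OA than thermal-optical analysis does. The model would inherit that excess wherever it applied your duff profile.

Derive the split from C₁⁺–C₄⁺ instead, using m/z 12, 24, 36 and 48. Either sum serves for the flaming litter. Take simultaneous filters for NIOSH-870 analysis, correct them for adsorbed vapor, and compare both sums with elemental carbon divided by 1.8 times organic carbon.

Is the shorter sum certain to work? It does restore BC/OA agreement for fresh smoke like yours, but there is no guarantee for other instruments, laser settings or absolute BC mass. Don't base BC emission factors on it alone.

Keep the full sum for any profile where it matches the filters. Build the others from C₁⁺–C₄⁺ if that matches, and from the filter ratio if it doesn't.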